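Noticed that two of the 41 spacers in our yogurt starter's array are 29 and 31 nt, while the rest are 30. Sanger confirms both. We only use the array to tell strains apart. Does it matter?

No, it doesn't matter. Spacer acquisition is slightly imprecise, so an occasional 29 or 31 nt spacer among 30 nt ones is normal, and Sanger has already shown that yours are real.

Strain typing depends on which spacers are present and in what order, so record both exactly as sequenced and carry on. If you use a script or spreadsheet to extract them, just make sure it splits the array at the repeats rather than assuming a fixed 30 nt length.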